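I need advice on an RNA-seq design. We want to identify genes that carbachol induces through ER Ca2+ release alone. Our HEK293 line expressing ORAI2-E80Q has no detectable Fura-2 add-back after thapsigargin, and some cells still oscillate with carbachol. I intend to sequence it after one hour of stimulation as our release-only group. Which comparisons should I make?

The usual approach is to certify a release-only group by its flat add-back, but that assay can miss influx sufficient to sustain spiking. Your gene list could then include entry-dependent genes.

Validate the group before sequencing. In 2 mM Ca2+, image parental, E80Q and ORAI triple-knockout cells at a carbachol dose that makes most parental cells oscillate. Then test E80Q cells with 5 µM Gd3+. If their spikes cease, relabel them as having reduced entry. Knockouts should be unaffected.

Close recordings with thapsigargin to gauge maximal entry per cell, and report spike frequency alongside oscillating, plateau and nonresponding fractions. Check rundown with 1 mM Gd3+, which also blocks extrusion and should restore spiking if stores cycle normally. Image the full hour, since residual influx with mutants is only inferred, from roughly 15-minute recordings.

For sequencing, compare stimulated with unstimulated cells within each line, using the triple knockout as your release-only group. Measure NFAT translocation separately, because cells can spike without activating it.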